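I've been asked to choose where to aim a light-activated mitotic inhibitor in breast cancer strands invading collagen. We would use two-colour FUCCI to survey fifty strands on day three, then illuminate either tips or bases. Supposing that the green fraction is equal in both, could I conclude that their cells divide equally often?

I'd be trusting a composite, and a composite can sit still while its parts vary. Trypanosomes make fatty acids without the total showing carbon-13 label, probably because the existing pool drowns it. My green pool holds both S and G2, so plentiful S at the base could balance plentiful G2 at the tip, and I'd overlook the better target.

Cells can indeed replicate at the back and creep forward through G2, leaving leaders with the least EdU but the most divisions. Since labs report mixed results, I'll check ours before aiming. I'll compare G2/S across ranks, scoring cytoplasmic cyclin B1 without phospho-histone H3 against EdU, and look for a tipward increase. Live counts of divisions per cell-hour will decide where to illuminate.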